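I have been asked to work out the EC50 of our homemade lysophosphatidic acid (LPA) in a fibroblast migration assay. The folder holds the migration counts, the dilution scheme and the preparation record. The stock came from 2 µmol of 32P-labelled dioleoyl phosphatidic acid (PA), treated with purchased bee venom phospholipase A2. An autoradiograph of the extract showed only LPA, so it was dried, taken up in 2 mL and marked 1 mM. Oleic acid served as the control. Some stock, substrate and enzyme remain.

My EC50 can be no better than that 1 mM, which assumes that every vanished PA molecule ended up as LPA. Bee venom preparations can also turn LPA into monoolein, apparently through phosphatase contamination. The autoradiograph would miss this because the label washes out as phosphate. The evidence is only qualitative, so I have no standard correction to apply.

The concentration comes first. I will count an aliquot of stock and divide by the PA's decay-corrected specific activity, which the surviving LPA retains. A lipid phosphate assay would also work. Then I will rescale every dose before fitting, since an overstated stock inflates the EC50 by the same factor.

Next I need to know what else the cells received. I will run a small time course with the same enzyme lot and a tube without enzyme, adding backbone-labelled PA if we have any. I will count the input and both phases, pulling aqueous LPA into butanol so that I do not mistake it for phosphate. The fraction dephosphorylated is f = (digest phosphate counts − control phosphate counts) / input counts. Provided everything passed through LPA, a mole of PA gives 1 − f moles of LPA, f of monoolein and one of oleic acid before extraction losses.

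I will also run lipid from the actual stock in hexane/diethyl ether/acetic acid, 60:40:1, beside monoolein, diolein and oleic acid, and stain with primuline. Diolein would suggest that PA loses phosphate too.

If monoolein is present, the oleic acid control does not account for it. I would then remake the stock with less enzyme, a shorter incubation or a purer lot, isolate the LPA by preparative TLC, restain it, quantify it and repeat the migration assay. If phosphate release and monoolein are both negligible, the existing control stands. Meanwhile, my report will say "crude LPA containing oleic acid and possibly monoolein."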